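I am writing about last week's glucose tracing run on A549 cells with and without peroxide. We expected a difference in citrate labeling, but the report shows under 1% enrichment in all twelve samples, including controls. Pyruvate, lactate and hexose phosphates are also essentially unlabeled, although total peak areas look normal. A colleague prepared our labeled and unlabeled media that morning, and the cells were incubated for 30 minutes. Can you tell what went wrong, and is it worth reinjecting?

Most likely the cells received unlabeled glucose, either because the bottles were mixed up or because the wrong stock went into the tracer medium. Reinjecting is not worthwhile, since normal peak areas indicate that extraction and detection worked. Thirty minutes can be short for citrate, but hexose phosphates should label heavily within minutes, with pyruvate and lactate following. As the controls failed too, this run says nothing about peroxide.

The quickest test is to analyze leftover or spent medium alongside a dilution of the tracer stock. Uniformly labeled glucose should be almost entirely M+6. If the stock is labeled and the medium is M+0, you have your answer. Ask your colleague which vial, amount and base medium were used, too. Adding the correct amount of tracer to ordinary glucose-containing medium would still give substantial labeling, so that alone would not explain values under 1%, although a large dilution error in that medium could.

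The other possibility is data processing, which is worth checking today because it could rescue the run. Have the analyst confirm the tracer settings and inspect the raw files for M+6 hexose phosphate, M+3 lactate and M+2 citrate, assuming uniformly labeled glucose. If those peaks are present, the data only need reprocessing. Reinjection would help only if a targeted method never acquired those masses.

For the repeat, use glucose-free, pyruvate-free medium with 10% dialyzed serum and uniformly labeled carbon-13 glucose at your usual concentration, typically 10 to 25 mM. Leaving out pyruvate matters because it both dilutes the label and destroys peroxide. Equilibrate the cells in matching unlabeled medium for an hour, rinse quickly with warm glucose-free medium, then add the tracer with freshly diluted peroxide. Save an aliquot of each medium.

Before committing twelve more samples, run untreated wells at 15, 30 and 60 minutes. That will confirm labeling and let you choose a time when citrate M+2 is still rising, where a peroxide effect is easiest to see.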